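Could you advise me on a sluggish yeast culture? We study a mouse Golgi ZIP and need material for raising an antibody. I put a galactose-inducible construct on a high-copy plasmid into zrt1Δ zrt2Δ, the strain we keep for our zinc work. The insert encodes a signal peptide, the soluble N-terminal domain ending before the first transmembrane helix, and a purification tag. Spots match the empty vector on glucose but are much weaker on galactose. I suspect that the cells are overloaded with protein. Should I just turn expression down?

Yes, reducing expression is the sensible first move. Poor growth needs a different reading when this host expresses an intact ER or Golgi ZIP. Such a protein can release enough zinc into the cytosol to apparently hinder growth, and you would then look for rescue with the cell-permeable chelator TPEN. Your insert ends before the first transmembrane helix, so its product has no pathway for carrying zinc across a membrane. You can treat this as an ordinary production problem.

1. Grow the culture to mid-log phase in raffinose before adding galactose, so that you have biomass before the burden begins.
2. Try induction at 20 °C as well as 30 °C, since cooler conditions often help folding.
3. Sample after a few hours and again the next morning. Blot the medium and the soluble and insoluble cell fractions for your tag.
4. If growth or solubility remains poor, move the insert to a centromeric plasmid or a weaker promoter. A standard expression host would also do.

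Choose whichever condition gives the most intact, soluble domain per litre.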